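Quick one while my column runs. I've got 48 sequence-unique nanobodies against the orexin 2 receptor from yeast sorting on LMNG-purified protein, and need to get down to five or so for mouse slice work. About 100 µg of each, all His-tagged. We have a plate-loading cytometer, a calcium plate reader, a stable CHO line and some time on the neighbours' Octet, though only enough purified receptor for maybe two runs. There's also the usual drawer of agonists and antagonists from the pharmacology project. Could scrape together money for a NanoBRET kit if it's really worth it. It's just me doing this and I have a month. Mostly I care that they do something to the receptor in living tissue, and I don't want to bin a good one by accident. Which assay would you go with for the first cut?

I'd go with calcium, since function is what you care about, but run flow alongside and only drop clones that fail both. Expect plenty to fail, because detergent sorting also selects intracellular binders.

1. In week one, test all 48 at 1 µM in duplicate, about 3 µg each. Read on addition to catch agonists, incubate for 30 to 60 minutes, then add orexin A at EC80. Repeat at EC20 for potentiators. Desalt away any imidazole, and include an irrelevant nanobody and a known antagonist.
2. Stain live stable and parental CHO at 1 µM on ice, using fluorescent anti-His and brief washes. Repeat with an agonist, two dissimilar antagonists and the exact ligand used in purification, if any, even if it was washed out. Some clones need a particular drug in the pocket to bind cells. Preincubate cold at 10 µM for 30 minutes and keep 5 µM through washes and reading.
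3. In week two, run dose responses on the best dozen, using ATP responses in parental cells to expose nonspecific effects. Retest silent binders at 5 µM. For ligand-dependent clones, titrate their partner drug with and without nanobody, as they'd need it in slices too.
4. In week three, test transiently expressed mouse OX2R and OX1R. If your receptor is human, order those plasmids now, as poor mouse cross-reactivity could sink the slice work.
5. Pick five on mouse activity and selectivity, filling any gaps with strong binders.

Skip NanoBRET, and save the Octet for the finalists' off-rates. Start re-expressing as soon as you have favourites, because 100 µg makes only about 7 mL at 1 µM, which won't go far in a perfused bath.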